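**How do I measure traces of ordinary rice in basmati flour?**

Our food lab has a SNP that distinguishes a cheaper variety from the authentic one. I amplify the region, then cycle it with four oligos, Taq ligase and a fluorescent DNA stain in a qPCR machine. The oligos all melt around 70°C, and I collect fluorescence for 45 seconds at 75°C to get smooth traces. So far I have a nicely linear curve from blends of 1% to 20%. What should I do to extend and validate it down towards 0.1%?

Cut that 45-second collection to the minimum that still gives trustworthy traces, which may be 15–30 seconds. In dye-monitored ligase chain reaction, collection behaves like another ligation step. The likely reason is that oligos bind momentarily to each other or to the wrong allele, even well above their calculated Tms, and get joined. Authentic basmati then produces its own amplifying signal. An additional ten seconds can leave you with about a third of the sensitivity, and linearity at 1–20% tells you nothing about it. This has not been established across many targets, so check it on yours as follows.

1. Shorten one oligo of each adjacent pair to a Tm of 65–67°C, and leave the other at 69–70°C. Four long oligos can cost you severalfold in detection. Maintain a gap of 10°C or more up to the product's Tm.
2. Take every flour's PCR to plateau to even out the input. Clean up with exonuclease I plus phosphatase, heat-kill both, and dilute between 1:100 and 1:400.
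3. Keep everything cold while mixing, which limits joining without template. Use roughly 6 seconds at 54°C as your initial ligation.
4. Melt the product to see how hot you can collect without separating its strands. Fine-tune in 1°C steps, because reading slightly too cool can spoil precision.
5. For each candidate program, run allele-frequency standards and about 25 authentic samples. Fit Ct = a + b × log10(frequency), and take the authentic samples' mean Ct (m) and standard deviation (s). The detection limit is 10^((m − 3s − a)/b), and the quantification limit is 10^((m − 10s − a)/b). Pick the program that minimises them.
6. Put known mixtures of the two varieties' genomic DNA through the whole procedure. Regress log measured frequency on log true frequency, looking for a slope close to 1 and an intercept close to 0. Redetermine both limits if anyone edits the times.

Settle the timing before spending money on different chemistry. If heavily processed flour yields very few amplifiable copies, those may set your floor, and a quicker read will help less.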